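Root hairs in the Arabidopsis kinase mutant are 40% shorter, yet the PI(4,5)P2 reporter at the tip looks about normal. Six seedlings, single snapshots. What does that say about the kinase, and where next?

The kinase probably contributes to hair elongation, but you can't yet say whether it acts through PI(4,5)P2. Snapshots of six seedlings could miss a modest or transient change, and a related kinase might compensate. It could also act downstream or independently.

- Start by filming growing hairs in about ten seedlings per genotype, every 5 to 10 seconds for ten minutes. Compare growth rate, tip-to-cytoplasm ratio and domain width, treating seedlings as replicates.
- Follow some hairs for several hours to distinguish slow growth from early arrest.
- Confirm the phenotype with a second allele or complementation, including plants without the reporter, which can itself affect growth.

If the lipid signal changes, test double mutants with the closest paralog. If it stays normal, look at ROP2, actin and secretion.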